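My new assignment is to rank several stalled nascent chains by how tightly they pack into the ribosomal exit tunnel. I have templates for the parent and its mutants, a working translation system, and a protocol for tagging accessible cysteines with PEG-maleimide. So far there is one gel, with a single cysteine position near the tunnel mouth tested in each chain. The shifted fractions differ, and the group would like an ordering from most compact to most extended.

I should scan each chain and rank by where its labelling falls away from its own exposed plateau. The existing gel cannot supply that ordering. Even fully emerged cysteines label incompletely, and the ceiling can differ about twofold between constructs, sometimes with the extended chain lower. My faintest shift could belong to my least compact chain.

I will therefore put single cysteines at five-residue steps from 45 down to 20 residues from the P site, going further if either end has not flattened. After identical labelling, I will calculate background-corrected shifted signal over total signal, divide by that chain's plateau, and record the two positions that bracket one half. A bracket farther out means more residues fit inside, hence greater compaction.

I also need RNase release to show that protected sites can react, plus known compact and extended chains for calibration, because experience with this readout comes from just one peptide. Chains sharing a bracket will be reported as unresolved. For now, the first gel tells me only about accessibility.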